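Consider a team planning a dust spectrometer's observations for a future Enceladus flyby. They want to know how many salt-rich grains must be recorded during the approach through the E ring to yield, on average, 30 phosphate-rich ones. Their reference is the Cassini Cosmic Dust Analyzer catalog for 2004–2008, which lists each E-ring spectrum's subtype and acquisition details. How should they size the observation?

A detection forecast inherits the denominator of the share used to make it. In the Cassini catalog, most salt-rich spectra were triggered by ions reaching the multiplier, whereas recognized phosphate-rich spectra are concentrated among those triggered by the impact itself. A single catalog-wide share therefore hides a nearly threefold spread in the forecast.

Derive two inputs. The first, w, is the number of phosphate-rich spectra divided by the number of all salt-rich spectra. The second, p, is the same fraction with both counts confined to impact-triggered recordings. If there are N such salt-rich recordings, the standard error of p is √[p(1−p)/N].

A sample of S salt-rich grains then gives forecasts of Sw and Sp detections. For an expected yield of 30, the required sample runs from 30/p to 30/w, the latter being almost three times larger. Which input better represents the ring remains open, so carry both through the calculation, each with its counting error.

The team should quote both forecasts and budget for at least 30/w salt-rich grains, which meets the target under either estimate.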